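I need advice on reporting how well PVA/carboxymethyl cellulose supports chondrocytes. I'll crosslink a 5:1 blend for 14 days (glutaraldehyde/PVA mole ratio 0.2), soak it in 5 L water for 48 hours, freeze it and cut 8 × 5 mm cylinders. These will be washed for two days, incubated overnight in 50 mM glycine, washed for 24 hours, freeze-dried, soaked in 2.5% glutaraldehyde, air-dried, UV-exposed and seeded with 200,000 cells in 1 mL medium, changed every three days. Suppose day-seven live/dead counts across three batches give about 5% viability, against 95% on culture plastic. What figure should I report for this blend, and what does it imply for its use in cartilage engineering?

Glutaraldehyde crosslinks PVA through its hydroxyl groups, and it kills cells by reacting with protein amines. Washing removes the free reagent and glycine caps the remaining aldehydes, but both act only on what is already there. Your sequence deals with the crosslinking dose, then soaks a dry, porous scaffold in fresh 2.5% glutaraldehyde, which is fixative strength, with no further wash or quench. Air-drying and UV will not reliably remove it.

Would enough remain to matter? Each cylinder has a volume of about 0.25 mL, so it could take up roughly 5 mg. If only 1% of that survived drying and entered 1 mL of medium, it would give about 0.5 mM, which is still cytotoxic, and the cells would sit in it for three days before the first change.

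You therefore have no figure to report for the blend itself. The 5% most likely reflects poisoning by the sterilant, and it says nothing either way about suitability for cartilage engineering. The 95% on plastic shows that the cells were healthy, but those cells never met the residue.

Replace the final soak with 70% ethanol followed by thorough sterile PBS rinses, or move the glycine quench and long washes after it, working aseptically. Equilibrate the scaffolds in medium, and confirm that scaffold-conditioned medium leaves chondrocytes on plastic alive. Then repeat the day-seven counts on three batches and report that viability.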